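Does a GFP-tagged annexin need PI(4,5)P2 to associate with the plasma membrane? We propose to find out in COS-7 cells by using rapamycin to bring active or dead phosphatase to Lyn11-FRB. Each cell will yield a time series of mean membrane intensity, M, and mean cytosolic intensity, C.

Compare unnormalized L = 100 × M/(M + C) with and without Lyn11-FRB first, matching expression, total DNA and timing. The anchor lowers L for at least one protein, so allow an unknown loss d from the annexin's own level A. Both enzyme groups start at A − d, so subtracting them cancels d. Normalizing gives (A − d)/(A − d) = 1, hiding it again. Only anchor-free cells supply A.

If d is positive, regard a negative rapamycin result as inconclusive, and test 14 hours of constitutively active 5-phosphatase IV without anchor, against inactive enzyme and annexin alone.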